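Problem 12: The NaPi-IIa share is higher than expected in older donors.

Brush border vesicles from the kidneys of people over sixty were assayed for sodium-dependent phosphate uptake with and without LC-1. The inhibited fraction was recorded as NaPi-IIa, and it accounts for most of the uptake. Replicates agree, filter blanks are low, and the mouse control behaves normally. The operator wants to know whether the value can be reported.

Report it only as total SLC34 activity. LC-1 inhibits NaPi-IIb and NaPi-IIc along with NaPi-IIa, inflating the human estimate by about 20–40 percentage points. Mouse controls have too little NaPi-IIb/c activity to reveal this.

Repeat the assay with parallel vehicle, BAY-767 and LC-1 treatments, titrating both inhibitors first. Call their respective NaCl-minus-KCl uptakes V, S and P. Because BAY-767 is selective, 100 × (V − S)/V gives the NaPi-IIa percentage. Assign 100 × (S − P)/V to NaPi-IIb/c and 100 × P/V to transport outside the SLC34 family.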